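Dear student,

Whatever a control leaves out gets a share in the result, whether or not you meant to test it. Consider prime editing used to disable a reporter gene. Simply bringing the editor's nicking enzyme to the gene can reduce protein without editing, and nobody knows how. A guide aimed nowhere omits that visit, so editing gets too much credit. Now to your question.

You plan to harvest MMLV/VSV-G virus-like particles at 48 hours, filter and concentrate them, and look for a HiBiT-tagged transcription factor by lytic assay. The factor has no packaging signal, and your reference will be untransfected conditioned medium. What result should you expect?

Your reference omits the tag's whole vehicle, so the vehicle's effects will look specific. Particles stand where the nicking enzyme stood, and light where protein loss stood. Expect a positive reading even if no factor gets in, because untagged particles of this kind give signal that medium and buffer do not. You could report packaging that never occurred.

Please make three independent preparations with the untagged factor, concentrated identically. Measure p30 capsid, and subtract their buffer-corrected signal at equal particle input. Unless the excess tops three standard deviations of those preparations, write "undetected above particle background."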